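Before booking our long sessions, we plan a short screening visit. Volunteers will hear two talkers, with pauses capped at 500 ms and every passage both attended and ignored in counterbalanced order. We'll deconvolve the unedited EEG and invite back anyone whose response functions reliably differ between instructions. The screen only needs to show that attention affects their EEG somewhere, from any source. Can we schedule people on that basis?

Differences between stories would be most people's concern, but yours are identical across instructions.

Your stimulus does have breaks, and slow reactions to breaks can spread into lags where they're mistaken for something faster. With speech, attention-dependent cortical responses to 500 ms pauses shift the baseline across zero. Anyone claiming a brainstem effect must therefore zero the EEG during either talker's long pauses.

That shift may well appear in your screen. But it misleads only when you assign the difference to a particular source, and you aren't doing so. A cortical response that changes with attention is itself evidence that attention affects the EEG.

Go ahead with the unmasked recordings. Compare the two functions, including the cortical negativity near 100 ms, and book the volunteers who show a reliable difference.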